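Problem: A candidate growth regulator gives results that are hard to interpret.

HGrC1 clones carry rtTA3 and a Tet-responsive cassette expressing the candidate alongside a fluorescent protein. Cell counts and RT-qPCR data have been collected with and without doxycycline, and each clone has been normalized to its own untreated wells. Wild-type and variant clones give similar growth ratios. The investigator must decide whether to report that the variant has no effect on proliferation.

Such data can arise when the transgene is expressed in every well. HGrC1 was immortalized using Tet-Off regulation and still produces tTA. This activates the cassette in drug-free medium, including medium with tetracycline-free serum. Under doxycycline, rtTA3 takes its place on the same operators. Dividing treated by untreated counts then cancels much of the transgene's effect, so even a potent variant can resemble wild type.

Withhold the conclusion until these steps are complete.

1. Establish whether an off state exists. Inspect untreated fluorescence and obtain Ct values at 0, 24 and 48 hours with and without drug. Use ΔCt = transgene Ct − reference Ct and fold induction = 2^(untreated ΔCt − treated ΔCt). Read the baseline ΔCt alongside the ratio. A ratio around one indicates probable constitutive expression when transcript is abundant, and probable delivery or activation failure when it is scarce. A valid uninduced control expresses only a small fraction of the induced amount.

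2. Review the host's construction. Record each introduced regulator and which promoters control the immortalizing genes.

3. Confirm tTA activity in parental cells. A Tet-responsive reporter lacking rtTA should be strongly active until doxycycline is added. Perform any tTA PCR on these cells too, to avoid detecting the closely related rtTA3.

4. Measure the drug's effect on parental proliferation. If it silences tTA-driven immortalizing genes, all clones may share a growth change unrelated to the candidate.

5. Replace the comparison if tTA is active. Treat expression as constitutive, and compare actual growth rates without doxycycline across several wild-type, variant and fluorescent-protein-only clones, all selected identically. To study acute effects, change to a cumate system, transient transfection or a tTA-free host.

Continuous expression from bidirectional rtTA3 vectors is known in HGrC1. The weak doxycycline response and possible growth effects are predicted from the mechanism, which is why steps 1 and 4 require measurements in your own cultures.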